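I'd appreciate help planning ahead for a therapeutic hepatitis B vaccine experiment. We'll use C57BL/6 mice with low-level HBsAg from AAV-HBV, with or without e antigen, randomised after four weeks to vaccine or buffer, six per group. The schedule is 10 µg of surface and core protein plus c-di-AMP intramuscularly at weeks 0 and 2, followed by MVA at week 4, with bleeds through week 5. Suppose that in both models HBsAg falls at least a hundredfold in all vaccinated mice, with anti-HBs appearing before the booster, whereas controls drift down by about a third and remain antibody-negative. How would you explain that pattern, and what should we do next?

With antigen set this low, spontaneous clearance is worth considering, but your controls share the same vector and antigen load. They lose only a third and stay antibody-negative, which cannot account for a hundredfold fall in every vaccinated mouse.

The other ingredients aren't inert. Both c-di-AMP and MVA induce interferon, which can suppress HBV expression, and buffer doesn't control for that. However, brief innate stimulation from muscle is unlikely to produce so large a fall, and anti-HBs appears before MVA is given.

The antibody itself matters more. It clears circulating HBsAg and can mask it in the assay, so serum levels can collapse while hepatocytes keep producing antigen. That limits what you can say about the liver, but it is still a vaccine effect.

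I'd conclude that the adjuvanted protein prime overcomes B-cell unresponsiveness, with or without e antigen, and that anti-HBs probably drives most of the fall. You haven't yet shown cure or a contribution from MVA. Next, measure HBeAg in the positive model, ALT, liver HBV RNA, core-positive hepatocytes and intrahepatic HBV-specific CD8 T cells. Follow a cohort for roughly three months for rebound, add prime-only and adjuvant-plus-empty-MVA arms, and then test higher antigen loads.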